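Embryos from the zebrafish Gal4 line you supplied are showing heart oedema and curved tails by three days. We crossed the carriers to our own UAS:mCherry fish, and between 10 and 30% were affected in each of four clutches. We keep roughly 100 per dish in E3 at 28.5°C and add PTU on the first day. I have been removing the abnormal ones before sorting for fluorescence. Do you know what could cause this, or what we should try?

My first suspicion is crowding combined with PTU, although Gal4 toxicity is also possible. The quickest check is to score fluorescence before removing the abnormal embryos, since discarding them hides any link to the transgenes. If both parents are heterozygous for single insertions, about 25% should fluoresce, and a third of the dark embryos will still carry Gal4.

- If fluorescent and dark embryos are equally affected, suspect rearing conditions. Keep about 50 per 90 mm dish, remove debris and change the E3 daily. Use no more than 0.003% PTU, starting at about 24 hours, because earlier exposure causes more defects.
- If the abnormal embryos are disproportionately fluorescent, suspect Gal4 toxicity or, less often, heavy mCherry expression. Outcross each parent to wild type, then breed from carriers with moderate expression and healthy offspring.
- If defects persist in particular pairs but vanish on outcrossing, and don't track fluorescence, suspect a shared recessive mutation and use different partners.

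Next time, split one clutch into dishes of 50 and 100, each with and without PTU, and treat a wild-type clutch identically. Record defects and fluorescence daily. If PTU is responsible, sort before pigment interferes or use a nacre or casper background.

If the Gal4 outcross still shows defects at low density without PTU, send us the counts and photographs so we can investigate the line.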